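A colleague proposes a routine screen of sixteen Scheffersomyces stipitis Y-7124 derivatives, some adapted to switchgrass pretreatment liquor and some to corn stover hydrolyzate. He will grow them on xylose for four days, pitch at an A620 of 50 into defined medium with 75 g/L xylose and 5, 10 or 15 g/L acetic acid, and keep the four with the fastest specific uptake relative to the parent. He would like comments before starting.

The fermentation conditions are fine, but the plan needs a parallel set of glucose-grown inocula, including the parent. In this assay the two sugars favor different strains. A liquor-adapted isolate that looks unremarkable after xylose can run at two to three times the parent's rate after glucose, so his design could reject around half of the real improvements.

He should rank against the parent within each preculture and replace his single top four with the leaders from both. I recommend proceeding on that basis, with the final selection made in his working hydrolyzate.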